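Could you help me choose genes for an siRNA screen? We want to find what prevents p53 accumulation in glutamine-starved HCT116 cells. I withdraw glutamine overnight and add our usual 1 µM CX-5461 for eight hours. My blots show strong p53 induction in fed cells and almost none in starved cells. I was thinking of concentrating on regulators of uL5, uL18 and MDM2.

Establish an effective dose in starved cells before choosing genes. Without glutamine, 1 µM can fail even to lower pre-rRNA, leaving p53 flat although uL5 and uL18 are still made. Your screen could therefore target a pathway that was never triggered.

Run vehicle, 1 and 10 µM in both media. Measure p53 and pre-rRNA (5′ external transcribed spacer RT-qPCR) against each medium's vehicle. About 10 µM can restore both responses, though evidence is narrow, so include intermediate doses. Screen downstream regulators only if pre-rRNA falls while p53 stays flat.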